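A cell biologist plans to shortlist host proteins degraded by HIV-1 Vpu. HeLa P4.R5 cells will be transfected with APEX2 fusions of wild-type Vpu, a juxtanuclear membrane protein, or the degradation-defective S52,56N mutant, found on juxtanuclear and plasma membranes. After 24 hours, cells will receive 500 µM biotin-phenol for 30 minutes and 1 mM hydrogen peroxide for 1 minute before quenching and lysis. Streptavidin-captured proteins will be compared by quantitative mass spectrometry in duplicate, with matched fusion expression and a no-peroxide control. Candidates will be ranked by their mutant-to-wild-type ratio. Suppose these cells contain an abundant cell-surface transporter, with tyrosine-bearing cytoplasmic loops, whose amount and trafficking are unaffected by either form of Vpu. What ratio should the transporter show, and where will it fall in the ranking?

It helps to follow one transporter molecule through the experiment. It is made in the ER, passes through the Golgi and spends most of its life at the plasma membrane. During the 24 hours of expression, neither form of Vpu changes its amount or route, and the half hour in biotin-phenol leaves it unlabelled. What matters is its position during the minute of peroxide, when APEX2 makes short-lived radicals that tag exposed tyrosines mostly within tens of nanometres.

In a wild-type cell, most of the enzyme is beside the nucleus, typically micrometres away. The transporter picks up little biotin, apart from the few copies passing through the Golgi or endosomes. In a mutant cell, some of the enzyme shares its membrane, with APEX2 on the same side as its cytoplasmic loops, so it is labelled much more often. After quenching and lysis, streptavidin recovers it according to that labelling, although both lysates contain the same amount of transporter.

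A real substrate rescued from degradation would also give more signal with the mutant, so the ratio cannot distinguish the two cases. Matching fusion expression does not match the amount of enzyme at the surface, and the no-peroxide control only measures background capture. The effect would be small only if wild-type Vpu reached the surface nearly as well as the mutant, which the stated distributions argue against.

You should expect a mutant-to-wild-type ratio well above one, plausibly severalfold as a rough estimate, putting the transporter towards the top of the ranking as a false positive alongside other surface proteins. To identify degradation, measure total protein abundance in transfected cells by whole-cell proteomics or immunoblotting, where this transporter should give a ratio near one. A plasma-membrane APEX2 reference would help flag location-driven hits, and turnover measurements can confirm the remaining candidates.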